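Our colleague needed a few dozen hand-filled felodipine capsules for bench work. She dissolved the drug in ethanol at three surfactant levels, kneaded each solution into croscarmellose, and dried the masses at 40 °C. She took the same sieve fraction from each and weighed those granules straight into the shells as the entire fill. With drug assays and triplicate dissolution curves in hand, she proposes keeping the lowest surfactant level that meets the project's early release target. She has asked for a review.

Her selection rule is sound. Solvent loading needs a closer look when microcrystalline cellulose, usually included for flow, is present while the drug solution dries. Release can then shift in either direction, in ways that solubility and crystallinity may miss. Experience differs among laboratories, so such formulations need their own comparison of addition orders against a dry blend.

These capsules hold only drug, surfactant and croscarmellose. There is no microcrystalline cellulose whose timing could matter, and weighing each fill by hand gives her no reason to add any.

She should go ahead by expressing each curve as a percentage of assayed content, confirming that the shells opened at similar times, and reading the amount dissolved at the target time. The lowest level that clears the target by more than the replicate scatter is a reasonable choice. The routine residual ethanol check completes the job. If machine filling later requires cellulose, she can start by blending it into the dried granules and check the ranking then.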